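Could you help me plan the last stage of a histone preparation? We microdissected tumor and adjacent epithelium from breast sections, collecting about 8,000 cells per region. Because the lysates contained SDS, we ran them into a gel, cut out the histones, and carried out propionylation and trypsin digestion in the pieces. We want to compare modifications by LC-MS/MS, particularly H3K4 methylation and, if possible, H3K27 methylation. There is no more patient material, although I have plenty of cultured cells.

A rushed analysis could report a scarce mark such as H3K4me3 as undetectable when the preparation had weakened its peak. Your next step is N-terminal labeling with phenyl isocyanate (PIC), and the solution recipe of 1% for 60 minutes leaves gel-derived peptides divided between labeled and unlabeled forms. Use 5% for 90 minutes. Simply leaving the weaker reaction longer is not an established substitute.

Rehearse this plan with 8,000 cultured cells taken through an identical gel preparation.

1. Recover the peptides in 50% acetonitrile, followed by 100%. Leave out formic acid, which interferes with the reaction.
2. Evaporate to less than 3 µl, add water to 9 µl, and bring to pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
3. Freshly mix 5 µl of PIC with 95 µl of acetonitrile. Its vapor is toxic, so use a fume hood.
4. Pipette 3 µl into each sample and hold at 37 °C for 90 minutes.
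5. Add 8 µl of 1% trifluoroacetic acid, then dilute the acetonitrile before desalting.
6. Separate the now more hydrophobic peptides over 50 minutes, starting with a gradient of 10–45% B (80% acetonitrile, 0.1% formic acid).

Search the rehearsal data with +119.0371 Da as a variable N-terminal modification, because fixing it hides missed labeling. Score several abundant peptides as labeled area ÷ (labeled area + unlabeled area). Use the score comparatively, since ionization differs and short unlabeled peptides can be missed. If much remains unlabeled, verify pH and reagent freshness, then adjust dose and duration one at a time. The recipe rests on a single laboratory's optimization, which makes this rehearsal worthwhile.

Your input should support many common marks. However, full coverage of the H3K27/H3K36 peptide takes roughly 100,000 cells, so expect gaps there even with excellent labeling.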